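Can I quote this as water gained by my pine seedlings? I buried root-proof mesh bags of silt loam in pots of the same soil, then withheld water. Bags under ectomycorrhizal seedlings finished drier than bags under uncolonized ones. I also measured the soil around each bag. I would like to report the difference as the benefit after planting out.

Not yet. Drying loam can lose hydraulic contact with mesh, so hyphae may simply restore flow that unbagged soil would provide. Evidence is limited, so test yours. Evaporate saturated, fungus-free cores with and without a horizontal mesh, logging potentials above and below mid-height. Using your retention curve, match the soil around each bag to the upper reading, then predict bag moisture from the lower reading for both core types. Controls should fit the mesh prediction. Only colonized bags clearly drier than the no-mesh prediction suggest an additional gain.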